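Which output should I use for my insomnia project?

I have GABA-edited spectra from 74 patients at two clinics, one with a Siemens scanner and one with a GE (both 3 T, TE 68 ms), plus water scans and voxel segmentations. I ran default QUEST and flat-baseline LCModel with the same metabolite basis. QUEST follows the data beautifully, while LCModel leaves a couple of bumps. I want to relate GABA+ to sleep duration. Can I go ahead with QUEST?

First plot the fitted GABA component by itself and see whether it reaches across 3.2 ppm. Do this on each scanner's group average, with the data, other components, baseline and residual on the same axes. Distrust any fit where it does, or where the baseline climbs under 3.0 ppm, which probably removes real signal.

Your basis has nothing for the macromolecules that make up about half of the 3.0 ppm peak, or for a poorly understood feature at 3.2 ppm, usually largest on Siemens. Without a baseline, QUEST can stretch GABA over both. That looks beautiful, but probably inflates GABA+ and obscures differences between patients. LCModel's bumps may simply be those signals left alone. If the plots confirm this and you can't refit, take LCModel.

If you can refit, add a Gaussian at 3.0 ppm, with a full width at half maximum of 14 Hz and two-proton scaling, and report it summed with GABA. Use a stiff baseline and plot again, because the new component can spread too. Expect only a modest benefit. Simple Gaussian peak fitting is a comparable alternative.

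Then test the candidates against anatomy, since grey matter holds more GABA than white:

1. Take water-referenced values with no tissue correction.
2. For each method, multiply each clinic's values by the overall median divided by their own median.
3. Remove bivariate outliers and calculate Spearman's correlation with grey matter fraction.
4. Bootstrap patients to compare the correlations, and distrust a method that clearly lags.

At your sample size, each correlation is uncertain by a little over ±0.2, so the plots may have to decide, especially if the voxels have similar composition. The correlation is only a proxy for accuracy, and the stretching explanation is inferred from fit shapes. This advice also rests mainly on default settings in healthy young adults, so see whether your patients' plots bear it out.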